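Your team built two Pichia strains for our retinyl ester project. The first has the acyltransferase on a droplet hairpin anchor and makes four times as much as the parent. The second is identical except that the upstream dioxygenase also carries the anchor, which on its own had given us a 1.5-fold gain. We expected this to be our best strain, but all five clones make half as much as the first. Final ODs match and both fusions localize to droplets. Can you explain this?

My best bet is that the two fusions compete for limited droplet surface or targeting machinery, so the dioxygenase displaces some of the acyltransferase that gave you the larger gain. Both can still localize correctly with much less of each present. Five matching clones and equal ODs argue against a bad integrant or general toxicity. Anchoring two enzymes doesn't always cost yield, though, so check this before rebuilding.

Alternatively, crowding or interactions between the identical anchors could impair the enzymes without lowering their amounts. Less likely, faster cleavage at the droplet could outrun retinal reduction, with the intermediate being lost.

To separate these, blot whole-cell and floated droplet fractions from both strains and the dioxygenase-only strain, normalizing droplets to neutral lipid. Also measure beta-carotene, retinal, retinol and esters by HPLC, working in dim light. Try expanding the droplets with oleic acid too. It also supplies acyl chains for your esters, so feed both strains and see whether the gap narrows, as it should if surface is limiting.

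Less acyltransferase on droplets, with retinol accumulating, supports competition. In that case, move the dioxygenase to a promoter about a quarter as strong, or try a different class of anchor, such as a perilipin-type amphipathic helix, although that still takes up surface. If total acyltransferase has fallen too, check its copy number, although displaced protein may simply be degraded. Unchanged amounts with accumulating retinol or carotene suggest an impaired enzyme, so lengthen its linker. Accumulating retinal calls for more reductase.

Keep the first strain for production meanwhile, and judge any new combination against it. The two gains may have relieved the same bottleneck, so even a balanced double might not beat it.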